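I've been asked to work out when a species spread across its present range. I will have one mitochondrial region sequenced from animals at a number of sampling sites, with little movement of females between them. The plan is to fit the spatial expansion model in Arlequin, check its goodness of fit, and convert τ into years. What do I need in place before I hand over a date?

Above all, I need to see what the fitted curve leaves out. The model allows only one peak of pairwise differences besides the one at zero. In strongly structured grey mouse lemur populations with two nonzero peaks, it passes its fit test while reproducing just one. τ follows whichever dominates locally, so site dates differ severalfold. How widely that holds beyond one locus in that species isn't established, so I'll look at my own curves.

First, I'll overlay the observed and fitted mismatch distributions for every polymorphic site, taking ten or more sequences as workable, and for the pooled region. I need both views, because single sites are ragged and may show only one nonzero peak, while pooling is clearer but adds differences between sites. I'm looking for a nonzero peak that the pooled fit misses and that also appears within sites.

If there is one, I'll report both peaks and note which one τ follows at each site. I won't average the values or arrange them into a colonization sequence.

Before interpreting τ, I'll then simulate successive expansions. SPLATCHE will do, modified to fill one grid and then seed an empty one with 50 founders. I can use 50 × 50 demes, carrying capacity 50, migration rate 0.1 and growth rate 0.2, with times taken from my peaks. Sampling within single demes, I'll compare my data by eye with the mean and 95% envelope of 1,000 replicates, and inspect individual replicates, which sometimes lose a peak. Since I chose the times, a match shows only that two expansions could produce the pattern. Secondary contact between old lineages would remain a rival.

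Last, each observed peak gets a provisional date: years = mode × g/(2μL). Here mode is the peak's position, g is generation time in years, μ is the mutation rate per nucleotide per generation, and L is sequence length. I'll give ranges across sites and plausible rates.

If the curves capture every recurring peak, I'll use τ conventionally. Otherwise, I'm handing over two dated peaks.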